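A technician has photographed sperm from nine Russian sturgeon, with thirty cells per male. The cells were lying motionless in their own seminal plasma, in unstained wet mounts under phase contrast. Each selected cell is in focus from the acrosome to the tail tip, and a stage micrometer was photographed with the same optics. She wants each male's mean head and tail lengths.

A length in an image arises in two stages. Preparation leaves the cell at some physical size, and the optics convert that size into pixels. If L is the native length, d is any change caused by staining, and k is micrometres per pixel, the traced length is p = (L + d)/k, apart from tracing error.

Averaging reduces random error but leaves a systematic d intact. That matters when Russian sturgeon smears are treated with Diff-Quik or plain eosin, which can swell heads, and it is the reason to choose Spermac for bright-field measurements. These cells, however, were photographed in their own fluid without any dye. Thus d = 0, and ordinary calibration gives L = kp.

She should obtain k by dividing a known micrometer interval by its length in pixels. She then traces each head, including the acrosome, and follows each tail along its curve, including the midpiece. For either structure, a male's mean is k × (sum of pixel lengths)/30. She can report those means and their standard deviations from the photographs she already has.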